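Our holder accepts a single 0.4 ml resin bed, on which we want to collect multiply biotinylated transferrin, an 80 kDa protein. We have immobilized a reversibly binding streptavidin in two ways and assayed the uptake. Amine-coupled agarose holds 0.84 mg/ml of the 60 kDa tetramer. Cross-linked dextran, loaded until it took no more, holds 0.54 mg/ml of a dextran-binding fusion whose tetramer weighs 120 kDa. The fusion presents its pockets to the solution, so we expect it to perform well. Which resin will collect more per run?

Captured mass is the number of ligands in the bed, multiplied by the targets each holds, multiplied by the mass of a target. Orientation improves only the second factor. The first depends on how much ligand fits on the beads, and anchoring domains and linkers probably use up surface. Both factors must enter the calculation.

1. Convert uptake to molecules. Density in nmol/ml is 1,000 × mg/ml ÷ the assembled ligand's mass in kDa. The agarose has 14 nmol/ml and the dextran only 4.5. Milligrams hid much of this gap because the fusion is twice as heavy.

2. Estimate targets per tetramer. Allow two usable sites, as bound transferrin probably obstructs the adjacent pocket. Starting efficiencies of 0.5 for amine coupling and 0.75 for anchoring give 1.0 and 1.5 targets.

3. Multiply these together. The agarose should bind 14 nmol/ml and the dextran about 6.8. This is the deciding step, because a threefold shortage of ligand outweighs a 1.5-fold gain per ligand.

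4. Convert to mass by multiplying by 80 ÷ 1,000. The capacities are about 1.1 and 0.54 mg/ml. If the dextran is run half saturated so that detached fusion can rebind, halve its figure again.

5. Multiply by 0.4 ml and by 0.8 for a margin. The working loads are about 0.36 mg for agarose and 0.17 mg for saturated dextran, so choose the agarose.

6. Overload one column for 30 minutes. Bound protein equals the input minus the protein in the flow-through and washes. Assay the eluate too, since bound protein may not all be released.

The assumed efficiencies rest on limited evidence, which makes the last step necessary for transferrin. Repeat the calculation if the support or coupling level changes, because sparsely coupled agarose could lose its lead.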